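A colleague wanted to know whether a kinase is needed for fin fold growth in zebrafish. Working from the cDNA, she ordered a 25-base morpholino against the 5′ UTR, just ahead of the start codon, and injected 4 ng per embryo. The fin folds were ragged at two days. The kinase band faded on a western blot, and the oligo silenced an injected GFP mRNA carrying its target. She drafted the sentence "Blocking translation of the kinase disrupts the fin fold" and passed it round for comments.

Her data show protein loss, but they leave the mechanism open. Mis-splicing would also weaken the western band, and her reporter has no introns with which to reveal it. I would ask for five things.

First, she should place the target on the genomic sequence, using genomic PCR if the assembly is poor. If it crosses an exon–exon junction, she should count the consecutive matches on each side. Even about 12 can cause retention of the intervening intron, presumably by obstructing the splicing machinery. Evidence for this is thin, and neither its frequency nor a minimum match is known. If the target lies wholly in an internal exon, that exon may be skipped, even when the oligo binds the 5′ UTR or start codon.

Second, and most important, she should run RT-PCR on embryos given the same 4 ng, because some morpholinos leave splicing untouched. Primers belong in the exons flanking the junction or, for an internal exon, in the exons on either side of it. Skipping shortens the product, while retention adds the intron's length. A long intron needs an extra primer inside it. Partial inhibition will leave a normal band too.

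Third, she must validate any larger band, since genomic DNA and ordinary pre-mRNA give the same size. It should survive DNase, vanish without reverse transcriptase and be enriched over control-injected siblings. She should then sequence it and look for premature stops.

Fourth, she should measure the correctly spliced product against a reference transcript. Nonsense-mediated decay can clear faulty RNA, so a faint upper band may conceal a large loss.

Finally, she should reproduce the ragged fins with a non-overlapping morpholino and check splicing of close paralogues, bearing in mind that unrelated genes can also be mis-spliced. Until then, her draft should say only that the oligo lowers the kinase and disrupts the fin fold.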